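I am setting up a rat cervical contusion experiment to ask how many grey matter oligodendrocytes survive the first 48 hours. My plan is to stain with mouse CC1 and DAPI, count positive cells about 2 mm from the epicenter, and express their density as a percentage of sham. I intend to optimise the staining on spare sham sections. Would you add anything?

CC1 staining can label neurons once the cord is injured. It does so in female mice a day after moderate thoracic contusion, just rostral to the lesion. Whether rats do the same at 48 hours is an open question, but counted neurons would exaggerate survival, and sham sections would give no warning.

Before counting, stain injured and sham sections from your own time point and distance with CC1 and rabbit anti-NeuN. Injury can dim NeuN, so also look for large cell bodies with pale nuclei. On neighbouring sections, leave out only CC1, with secondaries and exposure unchanged.

If neurons are negative, small glia are clear and the omission channel is blank, count as planned. Otherwise, CC1 alone will not do. For positive neurons, try requiring nuclear SOX10 with a non-mouse antibody, which is expected to exclude them. If signal survives omission, claim only lineage identity, since SOX10 includes precursors, then rule out autofluorescence, try blocking endogenous IgG and recheck. Base survival on verified cells and list the others as unresolved.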